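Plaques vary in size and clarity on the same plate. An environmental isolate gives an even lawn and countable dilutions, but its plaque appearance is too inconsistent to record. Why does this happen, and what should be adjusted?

The likeliest cause with an environmental isolate is a mixture of phages, particularly if it has not been plaque purified. Pick two or three well-separated plaques of each type into 100 to 500 µL of SM buffer, let them elute for an hour, then filter, dilute and plate each separately. If each pick gives its own type, you have different phages or stable variants, and each needs three rounds of purification. If every pick gives the whole range again, the variation probably comes from the phage's biology or the assay.

In that case, suspect uneven adsorption first, because phages that attach late make smaller plaques. Incubate the phage with about 100 µL of log-phase host for 10 to 20 minutes before adding top agar, and include calcium and magnesium at 1 to 5 mM each. A narrower size range supports this explanation.

Clarity that still varies may mean a temperate phage, with lysogens growing in the turbid plaques and occasional clear mutants that breed true. Purify cells from a turbid centre and test them for immunity and phage release. A hazy halo that widens around a clear centre instead suggests a depolymerase, and is worth recording as a feature.

Plating conditions are less likely given your even lawn, but suspect them if appearance follows position on the plate. Pour on a level surface, using a fixed 3 to 4 mL of 0.5 to 0.7% top agar on plates with no surface moisture. Drop to 0.3 to 0.4% agarose if the plaques are too small to judge. Always read at the same incubation time, using plates with about 20 to 100 plaques.

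Some pure phages simply give variable plaques. If yours still does, photograph a plate with a ruler, measure 30 to 50 plaques, and report the median, range and proportion that are turbid. Two phages can persist together through three rounds of picking, so before attributing these traits to one, check for a second genome by sequencing or a second particle type by electron microscopy. Keep the original lysate, since purification can lose a minority phage.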